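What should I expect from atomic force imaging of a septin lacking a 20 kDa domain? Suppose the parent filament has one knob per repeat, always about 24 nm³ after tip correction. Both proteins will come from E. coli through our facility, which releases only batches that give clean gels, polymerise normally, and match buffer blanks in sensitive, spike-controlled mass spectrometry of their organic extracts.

Best answer: You are linking a shape to a domain, which is risky whenever another substance could make that shape. With bacterially expressed septins, the candidate is host lipid. It seems able to survive purification and form repeating clusters that vanish with the domain holding them, so deletion alone is ambiguous.

That requires lipid in the preparation, however, and your facility's extracts already test each construct for it. The knob also has the constant size expected of protein, since 20 kDa at 1.2 nm³ per kDa gives 24 nm³.

If the knob is that domain, expect filaments without it. Image both constructs under matching conditions and make the assignment as usual.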